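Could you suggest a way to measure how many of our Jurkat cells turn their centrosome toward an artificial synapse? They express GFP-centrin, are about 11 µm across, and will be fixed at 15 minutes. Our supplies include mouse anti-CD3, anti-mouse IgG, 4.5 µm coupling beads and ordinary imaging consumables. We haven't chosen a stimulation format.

The format decides what you measure from. If that reference is a loose particle, a cell may draw it inside, where being near an organelle takes no aiming at all.

Jurkat cells can do this efficiently with anti-CD3 beads like yours. By rough geometry, ignoring the nucleus, a random point lies within 2 µm of an external bead about 3–5% of the time, but 20–40% for a bead just inside. You could overestimate polarization considerably.

Give them a flat surface instead. Coat glass with 25 µg/ml anti-mouse IgG for one hour at 37°C. Load the cells with 1 µg/ml anti-CD3 for 20 minutes on ice, let them settle for your 15 minutes at 37°C, and fix. Image random fields at 0.2 µm steps, scoring every cell until you have at least 70. Both side views should show the centrosome centered and at the glass before you call it polarized.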